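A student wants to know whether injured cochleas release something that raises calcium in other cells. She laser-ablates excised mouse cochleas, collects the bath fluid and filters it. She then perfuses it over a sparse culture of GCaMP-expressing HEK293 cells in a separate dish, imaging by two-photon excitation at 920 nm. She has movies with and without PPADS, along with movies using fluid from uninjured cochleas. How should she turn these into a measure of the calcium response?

Start from the sources of light in a cell's outline. The recorded value is M = B + G + T, where B is steady background, G is calcium-dependent GCaMP fluorescence, and T is any changing contribution from surrounding tissue.

T matters when damaged cochlear epithelium lies under the objective. That tissue can brighten without an indicator, presumably because ATP shrinks its supporting cells and alters its optics. Measuring T then requires ablating indicator-negative cochleas.

Here, however, only filtered fluid reaches the imaged dish. With no cochlear tissue in the light path, T drops out and the ordinary analysis follows.

Estimate B from bare glass, leaving F = M − B = G. Because G also scales with expression, normalise each cell to F₀, its mean over the 30 seconds before perfusion: ΔF/F₀ = (F − F₀)/F₀. Count rises that exceed baseline by three standard deviations and then decline. Compare these calcium responses between fluids from injured and uninjured cochleas, with and without PPADS, treating each donor animal as a replicate.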